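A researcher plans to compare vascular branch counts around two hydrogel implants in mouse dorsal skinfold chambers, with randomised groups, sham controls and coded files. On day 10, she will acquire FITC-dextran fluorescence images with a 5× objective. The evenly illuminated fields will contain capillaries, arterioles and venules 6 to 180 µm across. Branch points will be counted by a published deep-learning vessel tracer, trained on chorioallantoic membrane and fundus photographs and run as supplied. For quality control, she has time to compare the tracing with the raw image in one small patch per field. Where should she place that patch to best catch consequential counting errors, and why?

Start with what could make the tracer miscount systematically. The field edges would be a natural place to look if they were dim, but illumination is even. The finest capillaries are another candidate, because 6 µm vessels span few pixels at 5×. Some will be missed, yet fluorescent plasma gives them good contrast, and losses at the resolution limit should usually reduce counts in both groups. Crossings mistaken for junctions are likewise a familiar limitation of flat images, and generally add one false point at a time.

Next, compare these images with those the network learned from. In chorioallantoic membrane and fundus photographs, vessels are dark against a lighter background. With FITC-dextran they are bright against a dark one, and the software is being run without adaptation. It may therefore respond to the dark strips beside a vessel, or to its edges, instead of its lumen. Along a thin capillary, those responses can merge into one approximately correct line. Along a vessel 180 µm wide, they are far apart and can become two separate tracks, with cross-links wherever the interior brightness varies. Skeletonising that pattern produces a ladder of false branch points along a single unbranched segment.

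Then ask whether this error would cancel between implants. A hydrogel that provokes more inflammation may dilate its surrounding venules, providing more wide vessel to be split. It could then appear to induce branching when it has only changed calibre. Randomisation, shams and file coding would not remove that bias, and a patch containing only capillaries could look reassuring while missing it entirely.

She should place the patch over the widest vessel in each field, including both walls and a little adjacent tissue, and check that the tracing gives one centreline with junctions only at real branches. Failure is a substantial risk, though unproven, and this is very likely the most revealing location. If doubled tracks appear, she should invert the images and recheck before counting.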